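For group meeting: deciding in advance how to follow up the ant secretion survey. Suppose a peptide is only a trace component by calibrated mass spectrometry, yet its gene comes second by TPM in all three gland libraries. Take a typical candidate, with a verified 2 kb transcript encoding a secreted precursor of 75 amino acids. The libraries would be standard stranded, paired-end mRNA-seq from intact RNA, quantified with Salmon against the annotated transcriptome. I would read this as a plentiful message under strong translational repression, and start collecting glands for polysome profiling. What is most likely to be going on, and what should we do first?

Translational repression would require many RNA molecules that actually contain this coding sequence. What we would have is a large number of fragments assigned by Salmon to a 2 kb reference. A precursor of 75 amino acids takes only 228 bases including the stop codon, so nearly nine tenths of that reference is untranslated, and the TPM could be earned without any reads touching the peptide's sequence.

Could something else supply those reads? Salmon can only allocate fragments among the transcripts it is given. Short, highly expressed secretory genes are easily missed in an ant annotation, and they often occur in tandem families. If one overlaps this long untranslated region, or shares sequence with it, its reads could be credited to our candidate. A separate short RNA or an expressed repeat could do the same. Verifying the 2 kb transcript establishes that it exists, without establishing that it is the abundant molecule.

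Three agreeing libraries rule out a sampling fluke, but all would share the same annotation error. Strandedness largely removes antisense transcription as an explanation while leaving same-strand sources untouched. Intact RNA makes severe end bias unlikely, and the transcript is too long for an unstable effective-length correction to inflate its TPM.

On the peptide side, calibration makes poor ionisation a weak explanation. Unexpected processing or rapid turnover remains possible, but I would not pursue either until the message's abundance is secure. A gland making one of its very top messages and barely translating it also seems an unusual arrangement.

My leading expectation, with moderate confidence, is that the TPM mostly belongs to another, unannotated RNA and that the peptide's own message is modest. Before collecting glands, I would align the existing reads to the genome and inspect stranded coverage along the locus. A tall block outside a thinly covered coding region would call for reannotation and requantification. Only deep, uniquely mapping coverage across the coding sequence would justify polysome profiling.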